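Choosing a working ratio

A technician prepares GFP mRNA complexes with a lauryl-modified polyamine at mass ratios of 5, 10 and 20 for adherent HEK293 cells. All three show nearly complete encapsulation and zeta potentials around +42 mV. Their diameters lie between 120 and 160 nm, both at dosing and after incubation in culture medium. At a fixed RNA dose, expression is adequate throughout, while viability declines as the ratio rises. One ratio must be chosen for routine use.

Most people would first try the lowest ratio that binds the RNA and gives enough expression. Here that choice is correct, and the technician should use ratio 5.

The reasoning can fail with lipid-modified polycations when a low ratio binds the RNA but leaves micron-sized aggregates. These probably settle onto the cells, so the preparation with the least polymer can be the most toxic and the most strongly expressing. Encapsulation and charge cannot exclude that possibility. In this example, however, the particles are small at every ratio and stay small in medium. There is no aggregation to investigate, and remixing in acidic buffer would add nothing to the decision.

The decline in viability therefore has its ordinary interpretation. Once the RNA is bound, further polymer adds to the free polycation that can damage membranes. The technician should repeat ratio 5 with independently made complexes, compare viability with untreated wells, and confirm that expression meets the needs of the intended assay. The buffer, complexation time and RNA dose can then be fixed in the protocol.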